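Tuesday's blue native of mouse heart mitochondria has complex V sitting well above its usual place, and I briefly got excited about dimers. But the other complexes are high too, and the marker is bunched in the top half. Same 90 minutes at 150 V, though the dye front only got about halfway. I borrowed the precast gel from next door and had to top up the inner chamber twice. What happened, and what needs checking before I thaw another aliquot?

Your inner chamber was almost certainly leaking, so the gel is underrun. When the cathode buffer falls below the wells, current drops and migration stalls. With the marker and every complex held back, there's no evidence for extra dimers or a bad sample.

Before thawing more, check these in order:

- Test the seal. A borrowed cassette may not fit your tank. Reseat the gasket and buffer dam, fill only the inner chamber, and watch for 15 minutes. If it drops, borrow the matching tank.
- Read the gel's box. An expired gel, higher percentage or different buffer chemistry could also slow things down. You want a 3 to 12% or 4 to 16% native Bis-Tris gel, with the bottom tape removed.
- Check the buffers and power supply. Make fresh buffers if there's any doubt, and confirm that a current limit isn't pulling the voltage below 150 V.

Then run marker alone and compare the current with your usual value. A gradual decline is normal, whereas a sharp fall that recovers on topping up confirms the leak. Filling the outer chamber nearly to the inner level will slow minor seepage.

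For the real run, stop when the dye front nears the bottom, whatever the clock says. If you do want dimers, use digitonin at around 4 to 6 g per g protein, since dodecyl maltoside mostly gives monomers.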